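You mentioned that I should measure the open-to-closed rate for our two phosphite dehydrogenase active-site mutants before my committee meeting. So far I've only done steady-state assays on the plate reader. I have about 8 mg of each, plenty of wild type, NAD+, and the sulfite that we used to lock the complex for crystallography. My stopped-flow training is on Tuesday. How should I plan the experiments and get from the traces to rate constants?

Follow tryptophan fluorescence, but don't rely on sulfite alone. It forms an adduct with NAD+ after binding, and extra sulfite can't speed that step, so a mutant with slow chemistry can look slow to close.

Before Tuesday, check for signal changes in a fluorimeter, exciting at 295 nm, and titrate NAD+, then sulfite, for apparent Kd values. Screen for a competitive inhibitor that forms no adduct, perhaps nitrate, as a second trap. Train on wild type. Each 8 mg is roughly 220 nmol of sites, enough for several hundred shots.

Mix 1 µM enzyme against 0.05 to 1 mM NAD+ (more if a mutant needs it), first alone, then with eight sulfite levels from 10 µM to 5 mM (all final). Repeat with any second trap. Use your assay buffer and temperature with a 320 nm long-pass filter, and average five shots each. Make sulfite fresh and put it in the enzyme syringe, because it also reacts with free NAD+. Include enzyme-free controls.

Fit each trace to an exponential, check the residuals, and extrapolate the rates to saturation. If closure precedes trap binding, its constants must be the same with every trap, so a mutant that is slow only with sulfite probably has slow adduct chemistry. Follow the adduct near 325 nm too, though matching rates won't identify the slow step.

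Get closing and opening constants by globally fitting the NAD+-only and fastest-trap traces, giving each species its own fluorescence factor, and check against your Kd values. Call these model-dependent estimates, since your enzyme may need the anion bound to close.

If the rates never plateau, try 5 °C or report a lower limit. If there's no signal or second trap, follow NADH formation with phosphite at 340 nm using 10 to 20 µM enzyme, which also sets a lower limit on closure.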